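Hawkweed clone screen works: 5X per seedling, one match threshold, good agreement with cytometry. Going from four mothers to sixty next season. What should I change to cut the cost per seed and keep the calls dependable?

I'd drop to about 1X per seedling, make the libraries cheaper, and check the threshold family by family, since mothers differ in heterozygosity, relatedness to their pollen donors and sometimes background error.

1. Downsample your existing reads to 2X, 1X, 0.5X and 0.25X. Use one step above the lowest depth that preserves your calls.

2. Sequence each mother once at 20 to 30X, or more for high polyploids. Score seedlings using read counts or genotype likelihoods, excluding repeats, because hard calls fail at low depth.

3. Track both nonmaternal alleles and loss of maternal heterozygosity. The first detects outcrossing, while the second catches selfing and polyhaploids and needs more data.

4. Trial half or quarter volume tagmentation preps with unique dual indexes, as library costs matter more once depth falls.

5. Include one to three skim libraries of each mother's leaf, prepared and sequenced like her seedlings, as her clonal benchmark, plus a blank and a known outcross per plate. An occasional genotype may mismatch its own DNA enough to make clones look outcrossed, which downsampling can miss. Keep the shared threshold where her replicates score like the rest, and set a separate one where they run low.

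6. Set a minimum number of informative sites and an uncertain zone, then top up only those libraries.

7. Keep cytometry for all mothers, off-types and a random 5 to 10% of clonal calls, since matching can miss ploidy changes.

If you expect thousands of seedlings every year, price an amplicon panel of a few hundred SNPs, which could repay its setup cost.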